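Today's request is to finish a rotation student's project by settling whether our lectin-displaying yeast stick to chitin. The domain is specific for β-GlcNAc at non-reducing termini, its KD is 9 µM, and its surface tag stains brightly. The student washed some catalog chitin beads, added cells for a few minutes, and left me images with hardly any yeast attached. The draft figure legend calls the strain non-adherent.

I cannot accept that legend yet. This domain needs chain tips, and untreated beads may offer too few for several weak bonds to hold a cell. I will partially digest some beads with mixed endo- and exochitinases to make more tips, stopping while the beads remain whole, and wash out the competing sugars. Then I will test displaying and control yeast on both digested and untreated beads. The precedent is only one lectin on one bead product, but if only displaying cells coat only digested beads, the original negative was misleading.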